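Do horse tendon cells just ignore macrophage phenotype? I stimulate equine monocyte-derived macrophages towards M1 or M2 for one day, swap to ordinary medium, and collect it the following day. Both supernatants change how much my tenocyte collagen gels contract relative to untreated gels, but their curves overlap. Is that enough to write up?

Not yet, because your swap may have thrown out the initial M1 pulse of TNF-α and IL-1β. Equine timing could differ, so run a cytokine panel on both days' supernatants. If the contrast belongs to day one, copy each phenotype's day-one profile into fresh medium using recombinant proteins active on horse cells. Exclude the polarising stimuli, since they can change contraction independently. Then confirm that each copy, with its stimuli restored, contracts gels like the real day-one supernatant. Once it does, comparing the copies alone tells you what those secreted factors do.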